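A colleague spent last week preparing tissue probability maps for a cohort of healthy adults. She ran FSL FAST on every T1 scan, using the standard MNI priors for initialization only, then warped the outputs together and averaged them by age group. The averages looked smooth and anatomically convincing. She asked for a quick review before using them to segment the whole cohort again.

These maps need rebuilding. Even as a starting point, MNI priors can tilt FAST toward too much white matter and too little gray. Because the scans share that tilt, averaging retains some of it, however convincing the picture. She should segment every brain in native space with no priors, warp the partial volume maps to a template made for each age group, and average each tissue. She should then register those averages to each person and rerun FAST with `-A` and `-a`, adding `-P` so that they guide the final classification too.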